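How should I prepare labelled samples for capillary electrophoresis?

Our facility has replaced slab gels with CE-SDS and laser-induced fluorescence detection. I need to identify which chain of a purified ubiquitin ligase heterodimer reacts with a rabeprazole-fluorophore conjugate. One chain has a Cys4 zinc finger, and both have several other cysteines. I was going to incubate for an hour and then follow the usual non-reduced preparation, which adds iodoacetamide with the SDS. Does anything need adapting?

Move the thiol blocking to the beginning and cut the hour to minutes. Your conjugate binds as an exchangeable disulfide. During that hour, spare cysteines can release it or pass it between chains, and iodoacetamide cannot put it back. The capillary would faithfully report a peak for the wrong chain.

Use N-ethylmaleimide (NEM), which quickly alkylates exposed thiols but leaves most zinc-coordinated ones available to the probe. Work at room temperature and pH 7.5, with no DTT, TCEP or EDTA. Combine equal volumes of 0.2 mg/mL protein and fresh 40 mM NEM. Ten minutes later, add a third equal volume of 3 µM conjugate. Do not desalt in between, because the modified finger can shed zinc and expose new thiols. After 2.5 minutes, add non-reducing SDS buffer and run promptly.

The evidence comes from limited gel work, so check 0, 1, 10 and 50 mM NEM on your instrument and use the least that gives a selective peak. That peak should vanish on reduction. Its area won't give occupancy, since NEM can destroy some fingers.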